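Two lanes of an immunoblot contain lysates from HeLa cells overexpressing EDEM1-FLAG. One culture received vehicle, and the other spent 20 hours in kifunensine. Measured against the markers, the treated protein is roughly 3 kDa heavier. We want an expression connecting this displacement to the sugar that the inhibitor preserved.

A band's mass includes polypeptide and N-glycans, so the gap is D ≈ ΔP + ΔG. Five glycans keeping one to four extra 162 Da mannoses give ΔG = 0.8–3.2 kDa. However, retaining EDEM1's slowly cleaved signal sequence would give ΔP ≈ 2–4 kDa. D alone cannot separate these terms.

Digest both denatured lysates completely with PNGase F and run them beside undigested portions. The remaining gap is R ≈ ΔP, so **ΔG ≈ D − R**.

If R is positive, mannose cannot explain everything. Delayed cleavage is then plausible but unproven.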